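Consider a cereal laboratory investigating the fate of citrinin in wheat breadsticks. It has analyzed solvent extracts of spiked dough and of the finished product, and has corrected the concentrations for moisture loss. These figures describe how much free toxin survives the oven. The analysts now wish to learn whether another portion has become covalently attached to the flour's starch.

Two choices largely decide the outcome. First, the model must contain real starch, digested after heating. Methyl glucoside, the convenient stand-in, can destroy citrinin while yielding at most traces of conjugates, so neither toxin loss nor missing products answers the question. Second, target masses must be calculated as citrinin + sugar − H₂O − CO₂, because the intact ester gives very little signal.

1. Combine 100 mg soluble starch, 100 µL water and 200 µL citrinin solution (1 mg/mL in acetonitrile) in triplicate. Include starch-only and citrinin-only controls.
2. Let the solvent evaporate overnight, and heat the open vials for 60 minutes at 140 °C.
3. Digest with 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C, shaking occasionally.
4. Mix 200 µL cooled supernatant with 800 µL acetonitrile, spin for 10 minutes at 15,000 g, and dilute with water to 40% acetonitrile.
5. Run reversed-phase LC with positive electrospray. Extract m/z 369.1544, 531.2072 and the more tentative 693.2600, corresponding to one, two and three glucose units. A further dehydrated product at 351.1438 should be weaker than 369.
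6. Expect several isomers. Accept peaks within 5 ppm that precede citrinin, exceed twice the starch blank and are missing from the citrinin control. Look for fragment 207.102.
7. Make a positive control by heating 20 µg citrinin dry with 200 µg glucose for 10 minutes at 160 °C. Substituting ¹³C₆-glucose should add 6.020 Da.
8. Digest 1 g ground breadstick in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase as before, then with 1 mg amyloglucosidase overnight at 55 °C. Monitor the weak 369 signal using triple-quadrupole transitions developed from the model. Also measure decarboxycitrinin and free citrinin, most of which is likely to survive.

The evidence is limited to spiked materials, without NMR confirmation, which makes the controls essential. Calibration against citrinin probably underestimates the conjugates, and their toxicity remains untested.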